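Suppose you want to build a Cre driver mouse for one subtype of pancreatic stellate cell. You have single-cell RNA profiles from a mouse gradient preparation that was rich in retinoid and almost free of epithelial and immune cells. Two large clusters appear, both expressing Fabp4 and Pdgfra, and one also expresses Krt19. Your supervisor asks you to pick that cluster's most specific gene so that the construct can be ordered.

Establish the cluster's identity first, or you may spend a year targeting mesothelium. These surface cells can accompany stellate cells through gradients and routine checks, and they express all three genes. They may approach a third of your cells, although evidence is limited, so count yours. Plot Msln and Upk1b beside Dpt and Ly6a. Label Msln/Upk1b-positive, Dpt-negative clusters as mesothelial, remove them, and recluster the fibroblasts. Only then choose your driver gene. Validate it in retinoid-positive, F4/80-negative cells selected for SCA1, confirming by GPM6A staining that little mesothelium remains.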